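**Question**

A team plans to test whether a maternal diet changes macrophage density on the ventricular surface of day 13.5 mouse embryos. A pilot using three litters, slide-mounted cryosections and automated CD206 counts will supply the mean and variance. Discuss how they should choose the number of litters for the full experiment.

**Model answer**

The calculation assumes that exposed, lightly anchored objects stay put during processing. Liquid can dislodge them, so the statistics partly describe handling. Similarly, perfusion detaches some membrane bulges from antibiotic-treated bacteria, probably inflating lifetimes that get credited to a treatment. Here the pilot mean will be too low and its variance unreliable, and extra litters cannot remove the bias.

Cryosections shed and displace surface macrophages even on slides, so the preparation must change first. Cut 500 µm vibratome slices from agarose-embedded brains with unopened ventricles, and embed each again before immunostaining, which approximately preserves living density and position. In case diet alters adhesion, image reporter-positive slices from both groups before and after staining. Then calculate sample size from the between-litter variance of these protected slices.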